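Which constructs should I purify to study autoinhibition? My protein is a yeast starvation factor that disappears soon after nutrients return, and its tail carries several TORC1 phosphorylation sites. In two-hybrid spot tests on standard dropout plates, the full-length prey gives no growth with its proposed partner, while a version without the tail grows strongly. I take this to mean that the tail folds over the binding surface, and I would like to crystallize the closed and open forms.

Hold off on choosing constructs, because the closed form may not exist. The tail could be a proteasomal destruction signal, in which case deleting it simply leaves more prey in fed cells.

Retest both preys in your current strain on agar with 75 µM MG-132, 0.003% SDS for uptake, and 0.5% DMSO. Mix these in at about 55°C, and pour companion plates omitting only MG-132. Go straight to this proteasome inhibitor, since enough rapamycin to silence TORC1 would also halt colony growth.

Spot tenfold dilutions beside positive and negative controls on −Leu/−Trp and on separate histidine and adenine selections. Read them on day three at 30°C.

If the full-length prey now beats the negative control under selection, with matching growth on −Leu/−Trp, turnover could explain your original pattern. Purify both versions and compare binding directly, because MG-132 has broad effects. If it stays negative although an immunoblot shows it has risen to about the truncation's level, autoinhibition remains plausible. Do not skip that blot, as these conditions are not widely validated.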